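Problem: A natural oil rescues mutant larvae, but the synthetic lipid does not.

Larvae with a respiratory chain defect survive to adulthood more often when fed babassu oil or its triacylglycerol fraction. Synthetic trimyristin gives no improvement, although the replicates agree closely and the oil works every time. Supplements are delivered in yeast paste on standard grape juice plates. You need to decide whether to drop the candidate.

Possible cause: Juice plates often contain nipagin (methylparaben or Tegosept), which can harm mitochondria. Combined with mild toxicity from a synthetic preparation, it may hide a benefit completely. Tight replicates and a working positive control cannot exclude this. The evidence comes from one fly mutant, and the mechanism is unproven.

What to do:

1. List every additive in both paste and agar.
2. If nipagin is present, pour fresh plates with and without it.
3. On both, test no supplement, trimyristin and oil in mutants and healthy larvae, without changing dose or delivery. Use at least five plates of 25 first instars per condition, and note microbial growth.
4. Calculate each supplement's survival gain over the unsupplemented group on the same medium. Subtract the gain with nipagin from the gain without it, estimating uncertainty across plates.

Interpretation: Rescue that appears only without nipagin indicates masking. Equal improvement in all groups means nipagin is harmful but does not explain the discrepancy. Reduced survival in supplemented healthy larvae suggests toxicity. If trimyristin still fails, investigate purity, dose, uptake and combinations.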